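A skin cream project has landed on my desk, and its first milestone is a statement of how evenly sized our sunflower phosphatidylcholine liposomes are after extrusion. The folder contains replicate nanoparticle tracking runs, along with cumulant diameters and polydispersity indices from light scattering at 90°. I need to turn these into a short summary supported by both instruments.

I must resist reweighting the tracking data by thin-shell intensity. That would scarcely help the means agree, and its relative variance would typically undershoot the polydispersity index by around 40%, making uneven liposomes sound uniform.

Instead, I'll fit the tracks by iterative maximum likelihood and retain the number fractions pᵢ for diameters dᵢ. I'll check m = Σpᵢdᵢ against the cumulant diameter and Σpᵢ(dᵢ − m)²/m² against the index, letting both widths decide my wording. Support for this is narrow, so other carriers would need both weightings checked against scattering over several batches.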